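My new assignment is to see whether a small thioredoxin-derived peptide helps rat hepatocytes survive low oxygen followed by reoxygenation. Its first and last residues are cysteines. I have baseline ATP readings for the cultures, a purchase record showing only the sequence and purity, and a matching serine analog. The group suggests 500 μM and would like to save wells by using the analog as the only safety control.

A purchase record with no modifications makes me think the ends are free. That could reverse the result, because a peptide with terminal cysteines can be protective when capped and badly damaging when uncapped. I'll find the certificate and compare it with the methods behind our chosen dose. If it reads H- and -OH, my working prediction is lower ATP and no useful rescue, and I'll request both peptides with acetyl and amide caps.

The serine analog can't vouch for safety. It lacks the thiols, so it could be harmless while the real peptide kills.

There is little hard evidence on this toxicity, and I can't assume a threshold for hepatocytes. I'll run capped and free forms alone from 10 to 600 μM, with our usual medium, density and timing. Percent viability is 100 × (treated − blank)/(untreated − blank), and I want about 90 or more. If cells die, adding catalase will test whether peroxide contributes.

Then I'll challenge cells using tolerated doses of freshly reduced, capped peptide, match the reductant in controls, and measure membrane leakage alongside ATP.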